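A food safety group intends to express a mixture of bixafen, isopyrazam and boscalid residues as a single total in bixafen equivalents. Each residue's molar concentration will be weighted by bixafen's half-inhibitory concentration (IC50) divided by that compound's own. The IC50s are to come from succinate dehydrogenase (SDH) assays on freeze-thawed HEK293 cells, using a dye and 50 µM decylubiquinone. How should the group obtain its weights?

The 50 µM decylubiquinone is the detail to notice, because every weight will be measured in its presence.

**1. Why could this ingredient affect the total?**

Adding it changes how strongly bixafen inhibits SDH assays in freeze-thawed HEK293 cells, and bixafen is the reference for every weight. A matching shift has not been established for the other two fungicides, so the group cannot count on the effect cancelling in the ratios.

**2. What should be measured first?**

Compare inhibition with and without the quinone, using succinate:cytochrome c reductase, which needs only the quinone already in the membrane. Start with 20 mM phosphate at pH 7.5, 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. Use similar uninhibited SDH activity throughout, and hold DMSO equal and below 25 µl/ml. Add 50 µM oxidized cytochrome c and record at 550 nm.

Near each IC50, replicate the fungicide and solvent reactions at zero and 80 µM added decylubiquinone. Subtract rates obtained with 20 mM malonate, an SDH blocker, and calculate:

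Percent inhibition = 100 × (1 − corrected fungicide rate / corrected solvent rate).

Unchanged percentages make quinone acceptable in this assay. If any compound shifts, fit all three curves without it, titrating up to 500 µM as solubility allows.

**3. When can the weights be attributed to SDH?**

The signal also passes through complex III. Replace succinate with 20 mM glycerol-3-phosphate, and blank with the complex III blocker antimycin. An unaffected rate assigns the inhibition to SDH. Otherwise, measure decylubiquinol:cytochrome c reductase at a fixed, stated quinol concentration. These two control IC50s can differ about fivefold either way, so both must far exceed the succinate value to make SDH the main target. If either comes close, note that complex III may contribute.

Then calculate all the weights from one recipe, and report the total as bixafen equivalents for that assay.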